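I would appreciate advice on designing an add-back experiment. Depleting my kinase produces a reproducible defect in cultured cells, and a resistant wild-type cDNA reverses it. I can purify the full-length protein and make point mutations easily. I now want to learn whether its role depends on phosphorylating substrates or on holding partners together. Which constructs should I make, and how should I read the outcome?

Make at least two different inactive substitutions, and measure how well each binds ATP. A mutant can fold and become primed yet lose more than catalysis, so its failure alone is ambiguous. PKCα illustrates this: asparagine at residue 463 weakens ATP binding more than a thousandfold and alters cellular behavior, while histidine, equally inactive, costs about a hundredfold and preserves or heightens wild-type behavior. Not every lab finds such differences, so establish which substitution suits your kinase.

Obtain Kd values from ATP and ADP titrations, since a single thermal shift can make weak binders look fine. Estimate the ATP-bound fraction as [ATP]/([ATP] + Kd), ignoring ADP competition. Next, see which mutant follows wild type in turnover and fractionation after stimulation, and give that one most weight.

Then test all constructs, including wild type and empty vector, at equal protein levels. Any inactive mutant that rescues shows catalysis is dispensable in that setting, but check at endogenous expression for excess effects suggesting a bypass. If all fail, including a normally regulated one, corroborate with acute inhibition, bearing in mind that inhibitors can also change conformation.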